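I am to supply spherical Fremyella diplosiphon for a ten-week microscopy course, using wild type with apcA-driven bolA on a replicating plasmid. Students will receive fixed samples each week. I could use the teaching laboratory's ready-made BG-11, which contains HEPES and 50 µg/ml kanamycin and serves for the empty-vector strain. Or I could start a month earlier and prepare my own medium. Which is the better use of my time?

Contamination by beginners would normally head my list, but they will handle only fixed cells. That leaves the assumption that whatever maintains a vector will also maintain it once it is loaded with a dosage-sensitive gene. Selection may do more than remove cells that lack the plasmid. It probably also shifts the survivors towards higher copy numbers, and thus towards a lethal amount of the gene's product.

I need enough BolA to round the cells, but the ready-made medium will lyse this strain. With the control flourishing beside it, I could easily blame my inoculum and waste the term restarting it.

So I will start early and make my own. I could not have reasoned my way to the number, but the working limit for this host and construct is about 3.5 µg/ml, under a tenth of the control's 50, and the cells are still spherical there. I will prepare antibiotic-free BG-11 and dose flasks at 3.5 and 2 µg/ml, with matching empty-vector and plasmid-free cultures.

The extra month is for repeated subculture, because a dose judged on first growth can be about four times too generous. Each time, I will pellet a little culture, and count blue or pink above the pellet as lysis. If the plasmid-free cells survive too, I will fix the class material from early passages and check the plasmid often, without going above 3.5 µg/ml.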